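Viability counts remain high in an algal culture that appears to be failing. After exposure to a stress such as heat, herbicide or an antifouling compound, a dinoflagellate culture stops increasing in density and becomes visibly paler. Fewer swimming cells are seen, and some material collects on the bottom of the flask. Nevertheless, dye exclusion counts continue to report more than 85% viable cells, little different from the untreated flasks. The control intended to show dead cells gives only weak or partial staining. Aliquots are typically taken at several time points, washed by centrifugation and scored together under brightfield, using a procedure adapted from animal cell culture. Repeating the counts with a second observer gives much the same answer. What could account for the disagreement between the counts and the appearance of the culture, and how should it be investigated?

Most likely the assay is missing dead cells. A properly killed control should stain almost completely, so the 85% cannot yet be trusted, and a second observer simply shares the same bias.

The likely contributors, in order, are these:

- The dye enters poorly or is masked. Dinoflagellate walls can impede it, and pigment hides faint blue. Try SYTOX Green at about 1 µM for 15 minutes in darkness, with fluorescein diacetate on a parallel aliquot.
- Dead cells are never counted, because they lyse, settle or disappear during washing. Resuspend the flask gently, skip centrifugation and report cells per mL.
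- Cells are alive but bleached, arrested or temporarily encysted. Photosynthetic inhibitors can stop growth while leaving membranes intact, so measure Fv/Fm after 20 minutes of darkness.
- The dead control is unsuitable, if it was killed with formalin. Symbiodiniaceae fixed alive can still exclude trypan blue, so the control could fail even when the assay works. Whether other dinoflagellates do this is uncertain, so compare it with heat-killed cells.
- Stored aliquots change before scoring. Read each time point immediately.

Start by heating an aliquot at 60 °C for 15 to 30 minutes, then stain live, killed and 50:50 samples. The mixture should read about half dead. Next, compare counts before and after washing, and inspect the settled material for cysts and empty walls.

If staining remains ambiguous, transfer treated and untreated cells to fresh medium in serial dilutions and follow them for two to four weeks. Regrowth estimates how many can still divide, and is the best fallback without fluorescence equipment.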